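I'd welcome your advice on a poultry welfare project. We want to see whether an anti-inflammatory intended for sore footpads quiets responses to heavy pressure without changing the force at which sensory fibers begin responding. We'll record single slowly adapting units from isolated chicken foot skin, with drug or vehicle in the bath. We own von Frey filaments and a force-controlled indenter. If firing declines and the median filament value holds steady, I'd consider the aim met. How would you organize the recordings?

Use the indenter for threshold as well as firing. In mouse skin-nerve preparations, discharge can decline while filament medians remain the same, and such a match leaves threshold undecided because filaments skip the forces between them. That warning draws on limited mouse evidence and the design of the filaments, but assume it applies to your birds too.

1. Decide now how large a threshold change would defeat your aim.
2. Find each receptive field with a blunt probe, measure conduction velocity, and record 2 minutes of baseline.
3. Apply a continuous force ramp and note the force at the first spike. This is the measurement your claim depends on. Start from the settings that detect increases in mouse glabrous skin, 0 to 100 mN across 10 seconds with a flat 0.8 mm tip, and adapt the range to chicken skin.
4. Count spikes during separate 10-second steps, a minute apart.
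5. Estimate the drug-vehicle threshold difference and its confidence interval within each fiber class.

Consider the aim met only when heavy-pressure firing falls and the whole interval lies inside the margin from step 1.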